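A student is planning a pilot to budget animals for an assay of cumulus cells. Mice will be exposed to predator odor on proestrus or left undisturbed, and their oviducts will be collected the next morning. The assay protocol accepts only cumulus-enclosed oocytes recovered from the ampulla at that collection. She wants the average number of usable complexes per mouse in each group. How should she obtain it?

Puncture the ampullae in the ordinary way, count the usable complexes, and enter zero for any mouse that supplies none.

Question 1. Why is that enough, given that some of these mice are stressed?

The quantity wanted is the yield from the ampulla. Opening the rest of the oviduct matters when an empty ampulla is to be read as failed ovulation. Most stressed mice without a detected luteinizing hormone surge have no oocytes anywhere, but an occasional one has some further down, a finding based on very few animals. Here the assay would not accept those oocytes. A mouse that released none and a mouse whose oocytes have moved on both contribute zero usable complexes, whatever the cause.

Question 2. What are the steps at the bench?

She should collect both oviducts, each with the ovary and a little uterus, about 16 to 17 hours after the expected hormone peak, keeping the schedule the same for the pilot and the main experiment. She then confirms that undisturbed mice collected alongside have swollen ampullae containing cumulus-enclosed oocytes. With the tissue in buffered saline, she opens each ampulla, counts the complexes and adds the two sides together. Damaged oviducts should be flagged so that handling losses can be recognized.

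Question 3. How does she turn the counts into a budget, and what should she call the result?

For each group, mean yield equals the total number of usable complexes divided by the number of mice, including those that gave none. Leaving out the zeros would overstate the yield and leave her short of material. Provided the mean is above zero, dividing the number of complexes required by that mean and rounding up estimates the mice needed. She should report the figure as ampullary complexes recovered per mouse and base her animal order on it.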